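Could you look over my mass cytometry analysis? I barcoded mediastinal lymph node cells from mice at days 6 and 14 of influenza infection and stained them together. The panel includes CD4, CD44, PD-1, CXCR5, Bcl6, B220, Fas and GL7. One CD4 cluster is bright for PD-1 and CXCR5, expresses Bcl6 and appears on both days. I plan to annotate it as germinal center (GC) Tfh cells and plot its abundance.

Split that cluster by day before naming it. This surface phenotype appears before GCs do, when Bcl6 is still intermediate. For each mouse, use untransformed mean Bcl6 intensities to calculate (cluster − naive CD4) / (PD-1/CXCR5-intermediate cells − naive CD4), and report the raw values too. Expect roughly 1 on day 6 and well above 1 on day 14. Annotate cells as GC-Tfh only where Bcl6 clearly exceeds the intermediate level and Fas+ GL7+ B cells, ideally backed by sections, show that GCs exist. Findings differ between labs, so confirm the rise in your samples.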